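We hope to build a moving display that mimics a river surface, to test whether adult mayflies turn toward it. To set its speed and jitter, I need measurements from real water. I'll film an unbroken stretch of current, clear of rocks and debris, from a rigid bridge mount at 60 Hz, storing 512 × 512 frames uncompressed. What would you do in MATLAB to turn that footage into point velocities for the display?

A water surface with no distinct objects causes large false jumps in KLT point tracks when the window is the conventional 31 × 31 pixels and the pyramid has three levels. Copied into your display, those jumps would show the mayflies jerks that the river never made.

Build your vision.PointTracker with BlockSize at [129 129] and NumPyramidLevels at 1. Together these make jumps less frequent, which is worth the slower processing. Put MaxBidirectionalError at 8 as well. Demanding that a point return to within 0.25 pixels when tracked forward and back, as you would for a solid object, sacrifices most water tracks. Treat 8 as a working value rather than a demonstrated best. It buys you more tracks, with no gain in accuracy.

Start minimum-eigenvalue points on many different frames, trace each 32 frames ahead and 32 behind, and calculate v(t) = x(t+1) − x(t). Record any exclusions, as they may change the jitter you estimate. These velocities describe image motion, which is what a visual stimulus needs, so use their distribution to drive the display.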